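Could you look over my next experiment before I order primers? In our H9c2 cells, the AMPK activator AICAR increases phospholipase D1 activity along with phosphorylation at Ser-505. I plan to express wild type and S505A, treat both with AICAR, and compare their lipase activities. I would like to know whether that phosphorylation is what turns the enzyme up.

Order S505Q. Alanine here reportedly destroys basal lipase activity, so a missing AICAR response could simply mean a dead enzyme. Glutamine removes the site while sparing resting function. That rests on little evidence, so check untreated cells first. At equal expression, (mutant − empty vector)/(wild type − empty vector) should be near one, within replicate variation. Only then examine AICAR responses. A lost rise supports your idea if AMPK still activates and the mutant's phosphorylation falls. At any untested serine, make both substitutions and let resting activity, rather than side-chain resemblance, decide.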